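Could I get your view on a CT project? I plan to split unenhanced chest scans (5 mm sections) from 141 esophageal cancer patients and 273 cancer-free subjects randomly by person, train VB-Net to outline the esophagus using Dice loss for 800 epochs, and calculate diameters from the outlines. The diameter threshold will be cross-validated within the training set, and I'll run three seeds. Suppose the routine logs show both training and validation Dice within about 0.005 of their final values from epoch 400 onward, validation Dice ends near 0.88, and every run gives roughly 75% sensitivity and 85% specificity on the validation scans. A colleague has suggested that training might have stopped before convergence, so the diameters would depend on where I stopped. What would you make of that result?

On its face, this is a network that settled about halfway through training and gives reproducible, moderately good discrimination.

What would undo that? If the outlines were still changing at epoch 800, a different stopping point could shift the diameters and move people across the threshold. I'd then expect Dice to be still climbing, or validation Dice to be sliding through overfitting. Yet both curves stay within about 0.005 of their final values for 400 epochs. Dice measures overlap, so could a small boundary drift hide beneath it? Possibly, but a shift shared by all scans would largely be absorbed when you fit the threshold. And three seeds, each taking its own route through training, arrive at about the same sensitivity and specificity, which would be surprising if the endpoint mattered much.

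So the straightforward reading holds. Training has converged for your purposes, and more epochs are very unlikely to help. I'd keep the 800-epoch models and report validation Dice near 0.88, with roughly 75% sensitivity and 85% specificity.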